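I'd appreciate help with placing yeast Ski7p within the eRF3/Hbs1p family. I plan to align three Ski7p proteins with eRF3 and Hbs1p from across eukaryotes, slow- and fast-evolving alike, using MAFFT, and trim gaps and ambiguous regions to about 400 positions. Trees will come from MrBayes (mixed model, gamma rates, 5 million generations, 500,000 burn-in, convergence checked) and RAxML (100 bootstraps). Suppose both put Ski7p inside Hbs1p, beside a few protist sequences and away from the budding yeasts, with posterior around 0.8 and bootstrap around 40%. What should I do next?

I notice first that Ski7p is a budding yeast protein, so grouping with protists would require either transfer or an ancient duplication followed by many losses. Could the method produce that grouping more easily? Ski7p is highly divergent, and three close relatives barely shorten its long stem. Including fast-evolving protists gives it other long branches to be attracted to. Gamma rates do not correct site-specific amino acid preferences, so both programs can share the error. With only 40% bootstrap support, a small bias would suffice.

I also wonder about trimming, which removes misaligned sequence but leaves only about 400 positions, many probably saturated in Ski7p. Longer chains cannot restore that information.

I would treat the protist grouping as probable long-branch attraction. Next I would add Ski7p and Hbs1p from more Saccharomycetaceae, including species that diverged before the whole-genome duplication, remove the fast-evolving protists, and realign. I would rerun with a site-heterogeneous model and test a tree constraining Ski7p to the yeast Hbs1p group. Independently, I would check whether SKI7 and HBS1 occupy paired duplicated blocks corresponding to one locus in Lachancea or Kluyveromyces. I expect Ski7p to prove a fast-evolving duplicate of budding yeast Hbs1p.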